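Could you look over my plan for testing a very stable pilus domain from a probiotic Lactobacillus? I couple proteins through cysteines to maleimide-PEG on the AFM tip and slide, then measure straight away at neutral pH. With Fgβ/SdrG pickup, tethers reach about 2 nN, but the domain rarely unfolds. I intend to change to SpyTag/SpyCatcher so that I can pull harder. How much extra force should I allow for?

Plan for less force. Fresh maleimide-thiol anchors contain a relatively weak closed ring. Your reversible handle lets them be stretched repeatedly, which probably strengthens them through ring-opening hydrolysis. A covalent tether goes to failure on its first pull, largely missing that benefit.

Keep Fgβ/SdrG for the hardest pulls. If you must switch, try opening the rings at both ends with mildly alkaline buffer after coupling, and confirm that your proteins tolerate it. The evidence is limited and this remedy needs validation, so compare treated and untreated anchors at matched loading rates.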